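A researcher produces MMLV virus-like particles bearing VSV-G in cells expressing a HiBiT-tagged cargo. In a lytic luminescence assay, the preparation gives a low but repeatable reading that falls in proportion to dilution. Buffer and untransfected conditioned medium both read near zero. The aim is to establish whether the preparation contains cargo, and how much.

Question 1: Has cargo been detected?

Answer: That is still unknown. Untagged particles can also give repeatable, proportionally diluting signal, which particle-free blanks never reveal.

Question 2: Which comparison is needed?

Answer: Assay about three independent, identically made preparations with untagged cargo on the same plate, and measure all particle inputs by p30 ELISA.

Question 3: When is quantification justified?

Answer: Remove buffer signal, scale the untagged reading to the tagged particle input, and subtract it, working within the linear range. Convert the difference only if it exceeds three standard deviations among the scaled untagged preparations.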